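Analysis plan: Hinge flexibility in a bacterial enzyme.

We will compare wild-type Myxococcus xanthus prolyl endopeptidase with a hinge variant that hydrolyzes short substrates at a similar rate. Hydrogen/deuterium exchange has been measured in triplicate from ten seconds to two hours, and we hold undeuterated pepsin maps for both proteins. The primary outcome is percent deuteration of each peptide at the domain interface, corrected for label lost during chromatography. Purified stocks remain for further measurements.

Conventionally, the correction comes from protein placed directly in deuterated denaturant, but this assumes immediate inactivation. Even a protease restricted to short substrates can digest itself in 6 M guanidine, removing peptides that need correction.

We will therefore make two controls per protein. One will receive a tight-binding active-site inhibitor while still folded, initially at 13-fold molar excess for 30 minutes at 25 °C, with inhibition verified by assay. The other will receive vehicle, since covalent modification may conceal the catalytic peptide. Both will spend three hours at 25 °C in 6 M deuterated guanidine with reductant, matching the samples' deuterium fraction and subsequent processing.

The outcome will be 100 × (m − m0)/(mFD − m0), where m, m0 and mFD are labeled, undeuterated and control centroids. Inhibited controls will supply vulnerable peptides, and vehicle controls will supply any surviving catalytic peptide. Peptides lacking both will remain uncorrected.

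Because supporting evidence is limited, we will attribute losses to self-cleavage only where inhibitor restores peptides containing proline or alanine.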